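Dear colleague,

A surgeon reopening a young pig's skull would naturally expect the hole to frame the same cortex as before. But the bone remodels as the animal grows, and labelled sites near the outer rim disappear beneath it, as though expression had failed.

Likewise, temperatures along plankton-survey shipping routes can show cooling over decades in a warming sea, possibly because the routes wander into colder water. In each case, what is observed shifts and the shift is mistaken for change.

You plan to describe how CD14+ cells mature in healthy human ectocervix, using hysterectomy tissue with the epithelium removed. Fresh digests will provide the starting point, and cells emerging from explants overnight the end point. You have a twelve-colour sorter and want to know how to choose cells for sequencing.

Your digest surveys the whole sea, while emigration follows one route. Sedentary cells will be hidden like the covered cortex, and you could report their genes as shut down.

In healthy dermis, CD14+CD1c− macrophages can stay behind while CD14+CD1c+ dendritic cells emerge. The evidence there is mixed, and for cervix I only suspect it. So look under the rim: digest the spent explants and see whether CD1c− cells remain while few emigrate. Unlike map positions, markers can change, so also culture those cells alone for 24 hours to check that they stay negative. If both tests agree, exclude autofluorescent cells and sort CD14+CD1c+ cells at both time points.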